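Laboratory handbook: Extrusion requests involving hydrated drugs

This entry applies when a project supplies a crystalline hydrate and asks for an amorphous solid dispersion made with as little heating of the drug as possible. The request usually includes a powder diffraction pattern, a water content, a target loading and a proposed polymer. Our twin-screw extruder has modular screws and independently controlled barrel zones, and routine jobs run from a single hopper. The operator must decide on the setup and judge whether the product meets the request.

Arrange for the hydrate to lose its water while being kneaded into a cool, previously melted carrier. Some hydrates pass through a short-lived disordered state that polymer takes up readily. With a single hopper, that state can come and go before the carrier has melted.

1. Run calorimetry on the supplied batch. Dehydration followed by a recrystallization exotherm suggests useful disorder. Batches with similar diffraction patterns can differ here, and direct conversion to a crystalline anhydrate offers no advantage.

2. Put only polymer and plasticizer into the main throat, and melt them across two kneading blocks. This spares the drug the hottest zones. For 70:30 Soluplus and vitamin E succinate, use 140 °C.

3. Hold everything from the drug port to the die within the dehydration range and below recrystallization. Measure the incoming melt, because it may exceed the setting by 5–10 °C.

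4. Adjust the plasticizer for roughly 1,000–10,000 Pa·s at that temperature, checking rheology and torque. The cooled carrier must still flow, and the little water released cannot be relied on to soften it.

5. Deliver the hydrate from a second feeder at dry throughput × drug fraction / (1 − hydrate water fraction). The divisor corrects for its water. Prevent drying in storage or in the hopper, since anhydrous particles seed recrystallization.

6. Fit a 90° kneading block immediately after the port, then long-pitch conveying elements. Unmixed drug can recrystallize even at low loading. On an 18 mm machine, begin at 6 g/min and 200 rpm, with about a minute from port to die.

7. Process anhydrous drug identically to see whether the hydrate helps. Examine both by polarized light microscopy, because diffraction and calorimetry overlook sparse crystals.

8. Answer leftover crystals with earlier, stronger mixing or less drug, since extra heat can encourage recrystallization. Start near 10% loading, as a quarter by weight may be too much.

These settings rest on one drug in one matrix. Test each new plasticizer, and measure residual water, dissolution and storage stability for every product.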